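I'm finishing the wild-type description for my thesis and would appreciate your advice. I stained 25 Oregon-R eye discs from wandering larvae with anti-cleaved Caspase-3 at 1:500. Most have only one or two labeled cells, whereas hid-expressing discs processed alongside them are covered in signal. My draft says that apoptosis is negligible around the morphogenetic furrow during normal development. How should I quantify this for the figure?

Writing "negligible" now could turn an antibody's blind spot into a claim about development. This reagent can label *hid*-induced death brilliantly and still overlook progenitors dying in normal discs. For now, write that few cells were labeled and that the marker may underdetect baseline apoptosis.

For the figure, dissect fresh siblings and run anti-cleaved Dcp-1 (Cell Signaling, Asp216, 1:200) beside Caspase-3. Use separate tubes, as both are rabbit antibodies. Counterstain with phalloidin, take confocal stacks and look for a band directly in front of the furrow. Don't count on finding one: the evidence is thin and varies between labs, which is why your own Oregon-R needs checking.

On each maximum projection, trace the eye field anterior to the furrow and report the fraction of its pixels that are Dcp-1-positive, using identical settings and threshold throughout. Verify any signal by seeing whether joint *reaper*, *hid* and *grim* knockdown with *optix*-GAL4 nearly abolishes it. If both stains stay sparse, report little detectable apoptosis with either marker, without claiming that none occurs.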